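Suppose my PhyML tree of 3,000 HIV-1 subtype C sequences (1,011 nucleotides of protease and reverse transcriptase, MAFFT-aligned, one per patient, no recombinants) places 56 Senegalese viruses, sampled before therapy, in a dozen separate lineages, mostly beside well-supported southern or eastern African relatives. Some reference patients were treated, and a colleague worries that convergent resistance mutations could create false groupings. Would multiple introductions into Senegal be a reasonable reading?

Yes, multiple introductions into Senegal is a reasonable reading. A single introduction followed by local spread should give one Senegalese clade, possibly with some exported descendants nested inside it. You instead have about a dozen lineages, mostly with well-supported relatives elsewhere in Africa.

For convergent resistance to produce that pattern, the Senegalese viruses would have to share drug-selected changes with different treated references, in enough numbers to outweigh their true ancestry. Yours were sampled before therapy, so they have not been under that selection. A few might carry transmitted resistance, but that usually means one or two mutations, whereas subtype C sequences from unlinked patients typically differ at roughly 50 or more positions over this length, many of them synonymous. Convergence could draw some heavily treated references towards each other, but it is very unlikely to break up one largely wild-type Senegalese clade and attach the pieces to a dozen different groups with good support. Masking the resistance codons is easy if your colleague wants to see it, and I would expect the same picture.

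You can report that subtype C entered Senegal repeatedly, mostly from lineages circulating in southern and eastern Africa, with any Senegalese clusters suggesting onward local transmission. Treat a dozen as an approximate count, since further sampling could split or add lineages.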